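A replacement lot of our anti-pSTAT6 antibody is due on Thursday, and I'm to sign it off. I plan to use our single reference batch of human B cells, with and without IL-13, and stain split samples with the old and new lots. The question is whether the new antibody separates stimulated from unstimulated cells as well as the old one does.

Do I need an overnight CD23 culture as well? I'd want one if I were ranking donors on their later response, since the limited donor evidence shows that high pSTAT6 sometimes comes without CD23 induction. Here, though, both antibodies see the same cells, and I'm only asking how well they detect phosphorylation. What those cells would do tomorrow has no bearing on that.

I'll fix at 30 minutes, acquire everything on identical settings and compare the separation. I'll make the call on pSTAT6 alone, using our usual acceptance criteria.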